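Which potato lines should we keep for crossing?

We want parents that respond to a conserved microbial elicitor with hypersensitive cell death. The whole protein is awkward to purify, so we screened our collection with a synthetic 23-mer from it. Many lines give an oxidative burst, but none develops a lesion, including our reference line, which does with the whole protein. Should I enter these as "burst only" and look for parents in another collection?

Best answer: Rescreen for death with the 23-mer fused to His-tagged maltose-binding protein (MBP) before discarding any lines. A segment can trigger only a burst as a free peptide yet kill on a carrier. Your peptide misses even the reference line, so "burst only" could exclude the very parents you want.

Express the exact segment, plus a version with four native residues on either side, in E. coli. Purify on nickel resin, keep MBP attached and confirm the inserts by mass. Titrate the whole protein on your reference line and choose a dose well above its half-maximal concentration, such as 1 µM if that value is tens of nanomolar.

Compare free and fused segments on that line first, since the effect is known from just one elicitor family. If a fusion kills, use it across the collection. Otherwise, screen with the whole protein. Include identically purified MBP and the full-length fusion on every leaf, scoring days two to five in three independent runs. Choose parents from those scores, and keep the peptide results as burst data.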